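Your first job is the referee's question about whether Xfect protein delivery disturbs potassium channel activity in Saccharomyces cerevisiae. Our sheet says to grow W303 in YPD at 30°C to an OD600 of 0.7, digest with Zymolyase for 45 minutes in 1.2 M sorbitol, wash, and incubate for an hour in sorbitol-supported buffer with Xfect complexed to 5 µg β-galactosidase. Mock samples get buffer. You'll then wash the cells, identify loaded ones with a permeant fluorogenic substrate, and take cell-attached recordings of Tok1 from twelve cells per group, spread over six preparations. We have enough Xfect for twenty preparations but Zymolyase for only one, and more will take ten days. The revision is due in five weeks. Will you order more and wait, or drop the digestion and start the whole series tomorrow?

Dropping the digestion is tempting because we have plenty of Xfect, so I need to work out what the Zymolyase is doing for us. Xfect is designed for mammalian cells, whose plasma membrane is exposed. Yeast have a wall, and β-galactosidase is a tetramer of roughly 465 kDa even before it is complexed, so delivery into intact cells could be poor. Still, that alone is only a risk, and with spare reagent and a fluorogenic readout I could test it in an afternoon.

The recording is a different matter. A cell-attached patch needs a gigaohm seal between glass and bare plasma membrane. On an undigested yeast cell, the pipette meets glucan and mannoprotein and cannot reach the membrane containing Tok1. Even if loading worked perfectly, I would get no usable recordings from either group. The digestion provides access for the pipette as well as for the protein, so a successful loading test wouldn't change my decision.

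Could I get around the shortage? Spreading one preparation's enzyme over six risks incomplete digestion and poor seals. Recording all 24 cells from one batch would be ambitious and would lose the independent preparations we need. Switching to another way of removing the wall would mean fresh optimisation and a departure from the procedure the referee is asking about.

That leaves the calendar. Ten days out of 35 leaves 25. Each of the six preparations needs to yield two treated and two mock recordings, which is a reasonable target for a day at the rig, even though yeast can be difficult to seal. Assuming three preparations a week, the series takes two weeks and leaves about eleven days for repeats, analysis and writing.

I'll order the Zymolyase today and wait to run the series with the digestion intact. I'm certain that these recordings need the wall removed, and reasonably confident that we can meet the deadline. While we wait, I'll use the remaining enzyme for one complete pilot, from loading through to Tok1 recording, so that any practical trouble shows up before the delivery.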